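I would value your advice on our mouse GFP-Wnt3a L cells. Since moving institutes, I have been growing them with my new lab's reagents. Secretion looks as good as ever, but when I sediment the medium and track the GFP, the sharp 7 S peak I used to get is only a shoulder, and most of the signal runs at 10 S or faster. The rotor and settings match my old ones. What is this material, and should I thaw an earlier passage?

Going back to an early vial is the standard response, but it will not help if the change lies in the serum. Find out whether your new lab buys it heat-inactivated or warms it to 56 °C. Such serum is poorer at forming the Wnt3a–afamin complex, which is your missing 7 S species, so high-molecular-weight Wnt3a dominates.

Keep your current cells and seed three flasks using a single serum lot. Give the first unheated serum, the second preheated serum, and the third preheated serum with purified afamin. Run the harvests neat and free of detergent, with medium from nonexpressing cells as background. If heating is responsible, the 7 S share of the area will drop in the second flask and recover in the third. In that case, use the first or third recipe whenever you need the complex.

Integrate your old profiles too. You will probably find that about half the signal was always in large assemblies, spread too broadly to catch your eye. They seem to retain activity, and sFRP2 or the Frizzled8 cysteine-rich domain can disperse them, so try a GFP-normalized reporter assay before rejecting your recent batches.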